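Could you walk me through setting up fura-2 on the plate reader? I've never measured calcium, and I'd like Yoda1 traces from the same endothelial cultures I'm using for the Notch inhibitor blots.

You'll load the cells with fura-2 AM, inject Yoda1 and follow the 340/380 nm excitation ratio at 510 nm emission, which rises with calcium. Check first that your reader can alternate those wavelengths, ideally with bottom reading and an injector.

- Seed 15,000 to 25,000 cells per well in a coated, black, clear-bottom 96-well plate suitable for 340 nm. Grow to confluence, matching the passage used for your blots.
- Prepare HBSS containing calcium and magnesium, with 10 to 20 mM HEPES at pH 7.4 and no phenol red or serum.
- Load with 2 µM fura-2 AM and 0.02% Pluronic F-127 in that buffer for 45 to 60 minutes at 37°C in the dark.
- Wash gently twice and leave in 100 µl for 30 minutes at room temperature so the dye de-esterifies. Add inhibitors here, or earlier to match your blots, and keep them present.
- Read every 2 to 5 seconds, taking a few wells at a time. After a minute of baseline, inject 100 µl of 4 µM Yoda1 for 2 µM final, and record for five minutes. Dilute Yoda1 just before use because it precipitates, and match DMSO throughout.

Run triplicates, with unloaded cells for background, 2 to 5 µM ionomycin as a positive control, and a vehicle injection. That last control matters because endothelial cells respond to the squirt itself, so slow the injector if it produces a spike.

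Subtract background at each wavelength before taking the ratio, then report peak change from baseline and area under the curve. A real response raises the 340 signal and lowers the 380. If dye leaks out, add 1 to 2.5 mM probenecid to all groups. Without suitable UV optics, use Fluo-4 at about 490/520 nm.

Make your first plate a Yoda1 titration from 0.3 to 10 µM, then test inhibitors at a mid-range dose, where partial effects show best. Include the doses and timing from your blots too, since 10 µM DAPT can reduce Yoda1 calcium entry. If it does in your cells, a modest downstream loss needn't mean Notch, so corroborate with the ADAM10 inhibitor GI254023X at 5 µM, which appears to spare that entry.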